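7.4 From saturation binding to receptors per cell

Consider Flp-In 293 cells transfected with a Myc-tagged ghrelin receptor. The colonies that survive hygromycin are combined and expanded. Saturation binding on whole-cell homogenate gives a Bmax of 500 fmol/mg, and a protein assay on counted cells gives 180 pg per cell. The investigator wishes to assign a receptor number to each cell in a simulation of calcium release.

The mean is M = 0.602 × 500 × 180, or about 54,000 receptors. A narrow curve around this value seems natural, since the cells share an integration site. Resistance, however, does not establish expression. Some receptors express evenly, while others range from undetectable to very high within one pool. The evidence is qualitative and supplies no typical spread. If half these cells were negative, the rest would average 108,000.

The shape must therefore be measured. Because homogenate binding includes internal receptor, stain permeabilised cells and analyse them by flow cytometry, with parental cells defining the detection threshold. Subtract background, scale the intensities to average M, and resample them.

Until then, compare negative fractions f of 0, 0.25 and 0.5, and expresser coefficients of variation c from 0.35 to 1.5. Draw expressers lognormally with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. If these stress tests change the conclusion, measurement is required. Use the narrow curve alone only when staining shows one tight positive peak.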